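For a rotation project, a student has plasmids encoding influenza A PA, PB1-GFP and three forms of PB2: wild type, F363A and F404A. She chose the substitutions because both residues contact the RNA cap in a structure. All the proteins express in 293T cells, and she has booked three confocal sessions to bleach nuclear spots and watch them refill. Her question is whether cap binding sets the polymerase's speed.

Validate host-partner binding and loss of cap function before interpreting either mutant's movement.

**Question 1. Which checks come first, and why?**

She should affinity-purify each complex through PB1 and probe for PA, PB2 and endogenous serine-5-phosphorylated RNA polymerase II (Pol II), comparing Pol II per complex across replicates. Mobility depends heavily on slow partners. F363A passes the assembly check but loses most Pol II association, making its roughly fourfold acceleration ambiguous.

She should also measure direct cap binding and cap-dependent transcription against wild type. F404A maintains Pol II binding and normal speed, but whether it loses cap-dependent activity differs among laboratories. If resources allow, she can add H357A/E361A, whose Pol II binding and mobility she would have to establish herself.

**Question 2. How should she collect and process the recoveries?**

She compares wild-type trimers, mutant trimers and the fast reference, PB1-GFP plus PA. She bleaches about 1.4 µm² and images every 0.4 seconds for roughly 30 seconds, covering about 30 cells over three transfections.

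For each frame, she calculates (spot − background)/(reference − background), then divides by the prebleach mean of that ratio. For a uniform circular spot, apparent D ≈ 0.22w²/t½, where w is the radius and t½ is the half-recovery time. She plots individual cells, since unusually fast ones may lack a subunit.

**Question 3. What may she conclude?**

If a verified binding-dead mutant moves normally, cap binding is probably not a major brake. Without verification, that result excludes nothing. If verified mutants disagree, she should suspect a second defect in the one that changed. The curves average all tagged molecules and can conceal a small active fraction.

Transcription inhibitors offer only supporting evidence and require subassembly and free GFP controls. Depleting Pol II speeds trimers less than F363A does, so losing that partner may not be the mutant's whole explanation.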